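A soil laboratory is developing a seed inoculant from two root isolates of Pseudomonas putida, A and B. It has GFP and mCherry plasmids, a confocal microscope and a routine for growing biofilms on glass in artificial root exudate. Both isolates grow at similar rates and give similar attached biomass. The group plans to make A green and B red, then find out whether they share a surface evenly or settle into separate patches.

Consider what determines a measured feature such as aggregate size:

Observed size = parental size + effect of this construct in this isolate + noise.

The difference between green A and red B therefore contains the true isolate difference and two unknown construct effects. One comparison cannot separate three quantities. Testing mCherry in A does not supply its effect in B, because a construct can aggregate one isolate while leaving another unchanged. Nor do counts or biomass supply it, since the same cells can lie flat or pile up. Each construct effect must be measured by imaging, which leads to this procedure.

1. Make A-GFP, A-mCherry, B-GFP and B-mCherry. Having all four to compare before mixing matters most.

2. Grow each separately in root exudate, alongside both unlabeled parents, in at least three independent experiments.

3. Give every sample the same spectrally separate counterstain and take stacks at five or more sites. Use that channel to compare lawn or aggregate form, coverage, aggregate size and thickness.

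4. Subtract the parent's values from each derivative's. Reject a derivative whose departure consistently exceeds replicate variation. This applies equally to GFP.

5. Choose among the survivors. If only B-mCherry fails, use A-mCherry with B-GFP. If all pass, grow both reciprocal mixtures and confirm that the pattern follows the isolate. If no pair remains, change the reporter or vector. Never average in an altered strain's pairing.

6. Grow the selected strains alone and 1:1 at the same total inoculum. Measure height, volume per area and partner overlap, checking side views and projections. Compare each mixed strain with its identically labeled monoculture.

The evidence for this artifact is limited, qualitative and from Streptococcus mutans, and the cause could be another part of the construct, such as its resistance marker. Steps 2 to 4 show whether your soil isolates are affected.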